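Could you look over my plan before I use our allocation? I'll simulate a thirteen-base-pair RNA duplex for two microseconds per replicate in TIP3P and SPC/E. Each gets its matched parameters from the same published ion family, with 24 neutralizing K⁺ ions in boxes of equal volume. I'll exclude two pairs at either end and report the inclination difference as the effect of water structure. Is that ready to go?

One of your constants is constant only in name. Components calibrated separately for each condition can share a label and a source while behaving differently. They then vary together with the condition, and no amount of sampling will separate the two.

That is true of your potassium. In one widely used family, its well depth is 0.43 kcal/mol for SPC/E and 0.19 for TIP3P, and its radius changes as well. You will have 24 ions in both boxes, but different numbers on the RNA. You would probably find greater inclination in SPC/E and ascribe too much of it to water structure.

Most of that increase is likely to come from the SPC/E ion parameters, which put more K⁺ in contact with the major groove and phosphates. Water contributes too, and the evidence on the split is limited, so add two controls before launching. Run SPC/E with TIP3P potassium and TIP3P with SPC/E potassium, keeping your volume, ion count and end trimming. For all four systems, tabulate inclination beside the number of cations within about 3.5 Å of the RNA, and check whether both move with the ion set. Report the water effect as the difference between waters averaged over the two ion sets. Neither result will tell you which setup is more realistic.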